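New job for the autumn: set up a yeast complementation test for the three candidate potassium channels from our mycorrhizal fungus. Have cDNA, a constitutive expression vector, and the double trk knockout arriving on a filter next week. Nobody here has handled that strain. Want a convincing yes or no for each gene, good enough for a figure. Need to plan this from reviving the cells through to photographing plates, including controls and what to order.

I'd use drop tests across a potassium gradient, allowing four to five weeks. Growth gives a convincing yes, but a negative only means "does not complement", since outward rectifiers such as fungal TOK channels may fail despite being functional.

Check that the strain's markers suit your vector. Order KCl, agarose, dropout supplements, lithium acetate, PEG 3350, carrier DNA and potassium-free yeast nitrogen base, since the standard version contains about 7 mM potassium. Request the parental strain and a positive control, ideally Arabidopsis KAT1 or yeast TRK1. Meanwhile, clone and sequence your three genes untagged.

Lay the filter on YPD plus 100 mM KCl at 30°C, streak for single colonies, and freeze stocks in 20% glycerol straight away. Keep 100 mM KCl in all routine media, including transformation plates, or you'll select suppressors. Confirm that the strain fails on low potassium, then use lithium acetate to introduce each candidate, the positive control and empty vector. Give the parent empty vector too.

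Pour selective plates at pH 5.8 with 0.1, 1, 5, 10 and 100 mM KCl, using 1.5% agarose because ordinary agar carries potassium. Arginine phosphate medium takes more preparation, but is better for weak rescue because it lacks competing ammonium.

Grow three independent transformants per construct overnight, wash twice in sterile water, and adjust to OD600 1. Spot 5 µl of that and four tenfold dilutions onto well-dried plates, with controls on every plate. Incubate at 30°C and photograph on days two to seven against black, with fixed exposure.

Call a yes when all three transformants beat empty vector by about two dilutions on low potassium, grow comparably at 100 mM, and do so again in a repeat experiment. Curing the plasmid should abolish rescue. For negatives, try finer KCl steps just below where empty vector starts to grow, since a channel poorly suited to uptake may rescue only there. That window doesn't appear in every lab or for every channel, so check it against vector on the same plates. Next, check expression and localisation with a GFP fusion, then try oocyte recordings. If a gene impairs growth even at 100 mM, switch to a weaker or inducible promoter.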